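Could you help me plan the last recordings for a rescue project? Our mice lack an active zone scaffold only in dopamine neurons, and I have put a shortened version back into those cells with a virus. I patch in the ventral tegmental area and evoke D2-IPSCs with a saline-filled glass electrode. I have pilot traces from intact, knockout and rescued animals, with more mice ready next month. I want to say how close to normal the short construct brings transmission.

Record all three groups in 1 µM UK14,304, and compare the currents that resist it. This α2 agonist inhibits norepinephrine axons, which your electrode also fires and whose transmitter activates D2 receptors. They contribute modestly to a normal response but possibly half of a knockout's, so raw ratios would flatter a weak rescue. Their share in your region needs measuring.

For each cell, average three peaks before the drug and three after about eight minutes in it. Then switch to 1 µM idazoxan, which should restore the current unless it has run down. Divide each group's drug-resistant mean by that of the intact animals.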